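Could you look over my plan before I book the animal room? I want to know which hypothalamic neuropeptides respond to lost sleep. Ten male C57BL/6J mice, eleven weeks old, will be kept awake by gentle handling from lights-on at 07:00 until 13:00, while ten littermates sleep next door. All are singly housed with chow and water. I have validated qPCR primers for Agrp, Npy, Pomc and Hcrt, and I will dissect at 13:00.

Most people would compare those two groups, trusting free chow to keep them equally nourished. But mice kept awake can lose about 5% of their weight beside a full hopper, so higher Agrp could simply mean hunger.

Results vary between laboratories, with intake ranging from flat to more than doubled, so run a pilot. Measure intake, allowing for spillage. Weigh each mouse at 13:00 on two baseline days and after treatment, then subtract its own baseline mean.

If weight falls, pair-feeding is insufficient, because equal meals can still leave the awake mice short. Add undisturbed mice without chow from 07:00 to 13:00. Adjust the restriction to match the weight loss, and record whether they sleep. Consider also supplementing a deprived group enough to hold its weight, alongside diet-matched sleepers. Both controls still need validation.

If intake rises, match it or withhold food from both groups. Check weight anyway, since extra eating does not exclude a deficit.

Dissect everyone at 13:00 without refeeding, and measure corticosterone. Your best candidates will distinguish deprived mice from both fed and fasted sleepers.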